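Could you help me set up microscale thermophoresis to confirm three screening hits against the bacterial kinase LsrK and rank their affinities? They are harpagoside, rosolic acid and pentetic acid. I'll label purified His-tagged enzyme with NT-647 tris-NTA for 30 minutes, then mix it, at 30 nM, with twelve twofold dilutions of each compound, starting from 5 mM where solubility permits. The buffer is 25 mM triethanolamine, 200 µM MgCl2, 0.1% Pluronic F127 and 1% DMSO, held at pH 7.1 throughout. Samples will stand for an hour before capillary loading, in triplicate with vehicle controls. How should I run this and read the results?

A clean, reproducible curve could mislead if a compound detached the label, which vehicle controls would never reveal. Tris-NTA holds the dye on the histidine tag through nickel ions, and pentetic acid is DTPA, which binds nickel far more strongly than NTA does. At up to 5 mM for an hour, it vastly exceeds the nanomolar label, and 200 µM magnesium offers little protection. Released dye moves differently from labelled enzyme, so a convincing false binding curve is likely. DTPA will also sequester magnesium, which could explain its original inhibition of the kinase.

Nonspecific sticking or optical interference is less predictable for the other compounds. Neither is a comparable chelator, and rosolic acid absorbs mainly well below the dye's red wavelengths. Aggregation near its solubility limit remains plausible, although Pluronic reduces it.

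The labelling should therefore change before any ranking. Label LsrK covalently with an amine-reactive red dye, remove free dye, confirm activity, and run all three compounds on that preparation. Check capillary shapes and initial fluorescence, exclude aggregated points, and fit Kd only where curves approach saturation. Tris-NTA is usable for harpagoside and rosolic acid if a labelled His6 peptide shows no response to them, but a pentetic acid curve obtained that way should not be read as affinity. Retest pentetic acid in both binding and activity assays with magnesium in excess over chelator, using EDTA for comparison. If its effect disappears, classify it as a chelation artefact.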